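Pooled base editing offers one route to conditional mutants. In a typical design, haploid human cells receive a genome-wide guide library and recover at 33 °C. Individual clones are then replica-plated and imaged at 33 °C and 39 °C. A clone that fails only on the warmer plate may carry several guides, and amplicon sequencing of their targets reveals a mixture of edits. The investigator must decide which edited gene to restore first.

Priority belongs to genes whose functions fit the imaged defect. Edits that create stop codons or destroy splice sites remain candidates alongside substitutions, because a protein may be unnecessary in cool cells yet indispensable in warm ones. Restricting attention to substitutions in essential genes finds heat-labile proteins but overlooks this possibility. Fitness scores obtained at 37 °C cannot exclude it, since a requirement may emerge within two degrees. Test both classes by cDNA rescue, and confirm a suspected null by making a fresh knockout at 33 °C, warming it with and without re-expression.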